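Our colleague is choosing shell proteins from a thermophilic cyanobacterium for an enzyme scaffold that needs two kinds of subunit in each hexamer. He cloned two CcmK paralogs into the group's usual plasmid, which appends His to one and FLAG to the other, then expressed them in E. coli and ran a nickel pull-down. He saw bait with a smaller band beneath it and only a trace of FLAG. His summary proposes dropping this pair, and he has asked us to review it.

Compare all four combinations of N- and C-terminal tags during co-expression before dropping the pair. One layout cannot separate poor mixing from poor detection, and the smaller band may be cleaved bait. Synechocystis offers a precedent: C-terminally tagged CcmK4 seems prone to proteolysis, and same-end tags understate its association with CcmK3. There, the preferred design puts His before CcmK4 and FLAG after CcmK3. This rests on qualitative blots and may not transfer to a thermophile.

He should first express each tagged variant alone to look for extra bands and insolubility, retaining insoluble ones in case the partner rescues them. He should then run the four pairings together at 37°C, with a T7 promoter and terminator for each gene and 0.2 mM IPTG for three to four hours. A culture making both His-tagged and FLAG-tagged bait supplies the benchmark for efficient mixing.

Only eluates containing bait can be judged. The scaffold should be built on whichever arrangement yields abundant, intact bait and the most partner, once native mass spectrometry with dissociation confirms shared hexamers.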